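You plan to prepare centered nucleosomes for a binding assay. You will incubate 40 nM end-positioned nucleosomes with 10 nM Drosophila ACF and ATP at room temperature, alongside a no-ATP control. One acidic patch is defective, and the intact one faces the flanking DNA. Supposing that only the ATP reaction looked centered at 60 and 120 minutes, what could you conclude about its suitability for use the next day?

**Model answer.** Spontaneous sliding is the obvious concern, but the control would exclude it as the source of centering.

The weakness is that a brief observation is being used to certify a lasting state. Slow changes look absent until they have had time to show. Likewise, some mutant plants seem to lack mildew resistance, probably because they are scored before their delayed defense begins.

Here the late event is sliding past the center toward the far end. With ACF scarcer than nucleosomes, this takes overnight to days, probably because equilibration is slow. Tomorrow's supposedly centered substrate could be a mixture.

The plateau thus shows only a long-lived intermediate. Before relying on the preparation, sample a pilot at 4, 17, 48 and 90 hours, with a parallel 100 nM ACF reaction to reveal the likely destination. Recheck positions when the binding assay begins.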